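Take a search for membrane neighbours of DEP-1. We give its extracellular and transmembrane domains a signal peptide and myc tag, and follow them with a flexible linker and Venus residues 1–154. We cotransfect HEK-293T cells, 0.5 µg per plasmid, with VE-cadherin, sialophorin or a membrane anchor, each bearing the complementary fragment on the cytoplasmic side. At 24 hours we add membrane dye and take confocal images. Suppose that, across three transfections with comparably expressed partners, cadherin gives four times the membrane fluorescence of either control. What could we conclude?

My first thought is that split Venus assembles irreversibly, so any two proteins crowded into one membrane will give some signal. Here, though, sialophorin and the membrane anchor measure that background, with the complementary fragment on the same side and at comparable expression. For chance encounters to explain the result, both controls would have to be about four times less available to DEP-1 than cadherin is. Two structurally different controls giving similarly low values make a quirk of either one unlikely.

I also wonder whether replacing the intracellular region changes how much DEP-1 reaches the surface. It might, but the same construct goes into every well, so a general trafficking defect would affect all three signals together. To create the difference, cadherin would have to increase DEP-1 delivery or retention severalfold and selectively, which would itself most naturally suggest association. With the signal peptide and transmembrane segment in place, I see no particular reason to expect a delivery problem that would overturn the comparison.

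Finally, VE-cadherin can gather at contacts between transfected cells, which could make those patches bright. Concentrating one partner mostly relocates the signal, however, so I would not expect it alone to quadruple fluorescence over the whole membrane. The existing images can show whether the excess holds when averaged around the full cell outline.

I would conclude that the extracellular and transmembrane portion of DEP-1 preferentially comes close to VE-cadherin in these cells, relative to the two controls, and that its intracellular region, including the phosphatase domain, is not needed for this. That makes VE-cadherin a credible membrane neighbour. The result does not establish direct binding, a fourfold difference in affinity, or association at native levels in endothelium.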